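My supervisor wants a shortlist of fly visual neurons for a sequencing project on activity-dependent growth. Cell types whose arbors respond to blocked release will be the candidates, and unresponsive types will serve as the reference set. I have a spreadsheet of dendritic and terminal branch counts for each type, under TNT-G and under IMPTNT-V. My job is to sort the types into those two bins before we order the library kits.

Most people would rank by the gap between the columns and call the bottom entries unresponsive. Large gaps should identify candidates well enough. My worry is the reference set. IMPTNT-V may have lingering activity and can move branching a little, so a weakly responsive neuron could look unchanged. Sequencing it as a reference would blur the expression differences we want.

Before assigning those types, I will rerun both lines beside background-matched flies expressing only the reporter. For every region I want intervals on T − R, I − R and T − I, where T, I and R are the active, inactivated and reporter-only means. These show the overall response, the control's displacement and the portion my spreadsheet captures.

A type enters the reference bin only if T − R is tightly bounded near zero. If both constructs shift it equally, I will mark it unresolved. Candidates get a Kir2.1 check.

I cannot apply one adjustment across the sheet. The control's effect is known from just one cell type, so each of ours needs its own baseline.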